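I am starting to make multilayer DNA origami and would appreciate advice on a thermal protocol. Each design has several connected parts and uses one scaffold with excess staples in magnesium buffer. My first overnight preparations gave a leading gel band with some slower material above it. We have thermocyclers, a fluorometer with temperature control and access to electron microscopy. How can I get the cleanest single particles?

Most people would first stretch the ramp over several days. However, assembly often occupies only a few degrees and a few hours, and the remaining warm time appears mainly to produce multimers. I suggest this plan for each design.

Begin by using your fluorometer to measure scattering, with both wavelengths at about 350 nm. Denature the normal mixture at 65–67 °C and cool by single degrees, collecting roughly 30 minutes of signal at each. Intensity climbs as scaffolds take up staples. Watch the early steps closely, since even intricate shapes can fold above 60 °C.

Next, build the protocol from the steps showing big gains. After 15 minutes at 67 °C, hold each for its time to plateau, typically 10–30 minutes, or about an hour for sluggish ones. Then go straight to 4 °C.

Last, run agarose and image the extracted leading band, because clumps also scatter. If particles are unfinished, reconsider the window and holds. If multimers persist, trim time below the window. Only a few designs support this approach, so longer anneals remain possible for others.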